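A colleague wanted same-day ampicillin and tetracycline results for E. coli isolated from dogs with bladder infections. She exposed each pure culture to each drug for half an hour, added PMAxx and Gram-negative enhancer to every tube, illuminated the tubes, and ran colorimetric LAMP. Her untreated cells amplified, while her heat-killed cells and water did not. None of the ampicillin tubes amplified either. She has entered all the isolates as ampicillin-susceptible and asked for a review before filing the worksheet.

Change the ampicillin entries to "indeterminate." After ampicillin exposure, PMAxx with enhancer can suppress a resistant strain's signal as completely as heat killing does. The dye reports permeability, and a permeable cell may still be alive. Her controls could not reveal this because drug-free cells tolerate the enhancer.

Removing it everywhere would risk the opposite error. Tetracycline presumably leaves membranes intact, and susceptible cells can look resistant with dye alone. She should choose conditions for each drug as follows.

1. Prepare known resistant and susceptible strains at roughly 10^7 CFU/mL, along with heat-killed and no-template controls.
2. Incubate each strain for 30 minutes at 37°C with and without a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
3. Split each suspension among no dye, 25 µM PMAxx, and 25 µM PMAxx with 1× enhancer. Hold for 10 minutes in darkness, then illuminate for 10 minutes on ice.
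4. Run LAMP and convert absorbances to (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that scale.
5. Keep the condition where exposed resistant cells stay near the live signal and exposed susceptible cells turn negative. Expect dye alone for ampicillin and dye with enhancer for tetracycline.
6. Check by qPCR, using ΔCt = Ct with dye − Ct without dye. Exposed resistant cells should resemble live controls, with larger values for susceptible cells.
7. Retest the isolates, including both exposed control strains in every run. If either fails, withhold the calls and repeat. Confirm the repeated isolates by broth microdilution.

The evidence for these settings covers few strains, and resistance mechanism may matter. Even corrected conditions can miscall a resistant isolate, so her results remain presumptive until validated locally.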